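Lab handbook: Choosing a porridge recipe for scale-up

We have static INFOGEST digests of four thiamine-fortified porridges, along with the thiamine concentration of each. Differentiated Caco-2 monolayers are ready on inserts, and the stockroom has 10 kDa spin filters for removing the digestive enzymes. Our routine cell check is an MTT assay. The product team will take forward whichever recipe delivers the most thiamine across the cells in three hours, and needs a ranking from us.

Order 3 kDa filters for this job. At 1:10, a 10 kDa filtrate can sharply lower transepithelial electrical resistance (TEER) while MTT looks normal. The winning porridge could then simply be the one that causes the most leakage.

1. Digest water alongside the porridges and process it identically. This separates effects of the digestive fluids from those of the food.
2. After the intestinal phase, centrifuge at 4,500 × g for 10 minutes at 4°C to remove solids.
3. Spin the supernatant through a 3 kDa membrane at 4,000 × g for 60 minutes at 4°C. This step matters most, because it generally preserves the barrier at 1:10. Centrifugation alone needs about fourfold more dilution, which costs signal.
4. Measure thiamine before and after ultrafiltration, since unequal losses would distort the ranking.
5. Pass the filtrate through a 0.22 µm filter to sterilize it, and store it at −80°C.
6. Dilute 1:10 in serum-free, phenol red-free DMEM. DMEM contains thiamine, so check whether it masks yours. If you switch to a simpler buffer, revalidate the barrier, especially if calcium is low.
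7. Pilot each porridge on washed monolayers for the full three hours. Read TEER immediately before and after, including medium-only wells, because washing alone can disturb resistance.
8. Calculate normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before). Require both this and viability to reach 80% of control, since living cells can still leak.
9. Dilute further after any failure. A failing water digest points to digestive fluid residues, while a failure confined to one porridge points to compounds it releases.
10. Rank the recipes at a dilution that all four pass. Use 1:5 only after testing, because tolerance depends on the food.

These dilutions rest on limited evidence, and results are mixed between laboratories, so confirm them with the pilot before reporting a ranking.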